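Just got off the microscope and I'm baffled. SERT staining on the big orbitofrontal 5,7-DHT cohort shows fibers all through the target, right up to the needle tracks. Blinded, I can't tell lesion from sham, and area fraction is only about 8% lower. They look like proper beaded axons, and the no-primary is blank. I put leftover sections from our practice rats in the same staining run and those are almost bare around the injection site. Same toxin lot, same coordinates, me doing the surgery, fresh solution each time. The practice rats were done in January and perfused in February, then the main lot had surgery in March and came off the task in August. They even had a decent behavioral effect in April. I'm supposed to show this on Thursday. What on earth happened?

Most likely the axons grew back. Local infusion largely spares the raphe cell bodies, so orbitofrontal serotonin can return to sham levels by about three months, and your main cohort had five months against the practice rats' one. The April effect fits, though it can't exclude a weaker March lesion, perhaps from toxin deteriorating in storage.

Stain any cohort animals that died early, and check whether the behavioral effect faded toward August. HPLC on any frozen August tissue would show whether serotonin recovered too, but expect near sham values even if the lesions worked. The direct test is a few new lesions and shams perfused at two to four weeks and at five months.

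On Thursday, show both sets labeled by survival time, with reinnervation as the likely explanation and early depletion unverified in this cohort. Don't exclude rats on August staining. Next time, run the decisive tests early, ideally within about six weeks, and verify depletion in a separate cohort of lesions and shams collected at that stage.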